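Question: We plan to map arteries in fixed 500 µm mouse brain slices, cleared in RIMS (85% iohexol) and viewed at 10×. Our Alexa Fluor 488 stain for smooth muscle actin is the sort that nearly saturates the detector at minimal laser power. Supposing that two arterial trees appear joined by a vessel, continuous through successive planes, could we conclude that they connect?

Best answer: Your medium contains an enormous amount of one supporting ingredient, and at such levels slight chemical effects can become substantial. In photocatalysis, concentrated ascorbate, supplied to donate electrons, can dissolve the active dye clusters, probably by displacing the ions holding them together.

Iohexol has its own side effect: it dims xanthene dyes, including yours, more strongly as its concentration rises. That is why weak stains are better served by OPTIClear, which lessens the loss by replacing much of the iohexol with other solutes.

To spoil a map, though, dimming must push structures down towards background. Your label has signal and laser power to spare, and RIMS is adequate for bright labels. Dimming wouldn't draw an extra vessel, either. Use RIMS as planned, and read a junction resolved in three dimensions as a connection.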